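Dear colleague,

How can you tell resistance from shelter? An active antibiotic can appear useless against biofilm in catheter pieces implanted under rodent skin. Host tissue plugs the tubes, probably keeping the drug out. Splitting the pieces lengthwise, and laying the open side against the tissue, gives it a fairer test.

Antibodies have a similar difficulty with nematode larvae, whose cuticle must be partly digested before inner cells will stain. Nobody knows why strains need such different times. Too little leaves them blank and too much disintegrates them, so each tube is watched to a visible endpoint.

In both, a negative means little until the covering is adequately breached.

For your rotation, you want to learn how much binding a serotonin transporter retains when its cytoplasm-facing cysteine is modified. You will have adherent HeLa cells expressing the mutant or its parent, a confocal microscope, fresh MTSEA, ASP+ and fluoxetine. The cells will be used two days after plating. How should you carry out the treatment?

Your target also lies under a covering, which can make a strong agent look feeble. MTSEA is your antibiotic or antibody, and the plasma membrane your plug or cuticle. Open it too little, and unmodified protein will inflate the binding that you attribute to modified protein. As with the worms, you can also overdo it, but your endpoint must come from the assay.

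Although MTSEA is called permeant, expect no detectable modification in intact cells, and only partial inhibition with too little detergent, even at 5 mM. Set up digitonin doses from zero to beyond 25 µg/mL, each with five-minute exposures to 1 µM–5 mM MTSEA and a reagent-free reference. Wash, image 10 µM ASP+ at the membrane, and subtract the signal left with 10 µM fluoxetine. Pick the lowest detergent dose that maximizes inhibition while preserving binding, and test the parent there before interpreting what remains.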